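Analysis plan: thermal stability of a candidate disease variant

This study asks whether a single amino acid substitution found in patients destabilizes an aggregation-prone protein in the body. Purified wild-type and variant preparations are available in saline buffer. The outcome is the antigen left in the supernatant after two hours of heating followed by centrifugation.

These readings arise as heated molecules unfold and stick together. Cellular crowding encourages that association, so a variant can appear normal in dilute buffer yet be unstable when crowded. We will therefore heat both proteins with and without 30% Ficoll.

After scaling each curve to its matched 4°C control, we will fit midpoints and calculate ΔT50 = T50(variant) − T50(wild type) per medium. We will report both values and ΔT50(Ficoll) − ΔT50(buffer), with confidence intervals. A negative contrast indicates an extra disadvantage in Ficoll. Evidence is too sparse to predict its size.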